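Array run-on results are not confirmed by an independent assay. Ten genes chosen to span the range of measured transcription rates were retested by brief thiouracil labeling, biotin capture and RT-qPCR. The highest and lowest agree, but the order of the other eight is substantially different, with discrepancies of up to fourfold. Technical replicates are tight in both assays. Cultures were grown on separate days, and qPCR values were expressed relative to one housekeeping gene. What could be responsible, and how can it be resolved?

Most likely, each assay has gene-specific biases large enough to reshuffle genes with similar rates. Tight technical replicates would not reveal these. The housekeeping gene cannot explain the order within a sample, since it divides every value equally.

1. The assays measure different things. Run-on reports polymerase density, which tracks output only if elongation speeds are similar. Thiouracil capture favors long, uridine-rich RNAs and underestimates unstable ones. Correct for uridine content and keep labeling to about five minutes.
2. Detection efficiency varies between genes. Calibrate each primer pair with a genomic DNA standard curve, and normalize array spots to a genomic DNA hybridization.
3. Even after that normalization, yeast run-on arrays can favor short genes. Your platform may differ, so plot array-wide log2 z-scores against ORF length for run-on and matching Pol II ChIP. If run-on falls more steeply, subtract the difference between their lowess curves, fitted separately for each probe design, and rerank.
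4. The cultures differed. Split one culture between both assays, and repeat on three days at the same density.
5. Pre-existing RNA contaminates the capture, inflating abundant, stable transcripts. Include an unlabeled control and wash more stringently if it gives appreciable signal.

Start by plotting the log ratio between assays against uridine count, half-life and abundance. Trends would suggest length bias in either assay, decay and carryover, respectively, although ten genes give only hints. Then run the split cultures with calibrated primers and a labeled spike-in.

If differences persist, use gene-body Pol II ChIP-qPCR. Agreement with the run-on would support its density measurements and point to elongation speed or RNA loss. Until then, claim confirmation only for the extremes.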